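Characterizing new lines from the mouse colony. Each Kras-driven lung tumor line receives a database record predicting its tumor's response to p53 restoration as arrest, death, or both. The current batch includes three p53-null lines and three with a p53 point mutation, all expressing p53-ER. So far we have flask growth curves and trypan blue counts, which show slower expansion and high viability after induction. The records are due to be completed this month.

1. Base the death entry on Matrigel cultures. Flasks can yield "arrest only" for cells whose tumors would also undergo apoptosis.
2. Plate every line both as a monolayer and within 3:2 Matrigel:medium. Labs disagree on how widely format matters, so this pairing is your check.
3. Wait 48 hours for colonies, then begin daily 100 nM 4-hydroxytamoxifen or vehicle. Dose fusion-free cells too, to reveal toxicity unrelated to p53.
4. Three days later, count calcein AM-positive live cells and ethidium homodimer-positive dead cells at multiple depths. Work in whole gels to avoid losing corpses, and express deaths as a fraction of all cells.
5. Fix spare gels for an hour each in 2% paraformaldehyde and then 1% glutaraldehyde. Quench, because glutaraldehyde autofluoresces, then permeabilize, block, and stain overnight for cleaved caspase-3 at 1:200.
6. Label separate wells with BrdU, since arrest can accompany killing.
7. Enter apoptosis only if the dead fraction and caspase signal both rise above vehicle. Discount death limited to large colony cores, which can be spontaneous. Record each format separately so disagreements stay visible.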